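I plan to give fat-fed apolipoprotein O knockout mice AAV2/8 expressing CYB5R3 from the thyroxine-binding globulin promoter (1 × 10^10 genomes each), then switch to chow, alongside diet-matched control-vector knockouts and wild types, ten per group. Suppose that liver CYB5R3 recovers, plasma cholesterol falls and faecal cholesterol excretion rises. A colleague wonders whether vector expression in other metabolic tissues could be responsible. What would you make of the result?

Your colleague's suggestion has a real basis, since AAV8 can enter muscle, heart and adipose tissue. To explain your result, though, the vector would have to make enough CYB5R3 there to alter whole-body cholesterol balance, and two filters work against that. Systemic AAV8 goes predominantly to the liver in mice, and the thyroxine-binding globulin promoter is strongly hepatocyte-selective. Your dose is also modest, roughly 3 to 5 × 10^11 genomes per kilogram, so extrahepatic expression should be tiny beside those tissues' own CYB5R3. The protein is an intracellular, largely membrane-bound enzyme, so a few stray expressing cells would not supply it to the rest of the body. Such a dose might have given incomplete liver rescue, but your measured recovery addresses that.

The switch to chow will itself lower plasma cholesterol and change faecal sterol output, probably substantially. That would undermine a simple before-and-after comparison, but your control-vector knockouts undergo the same switch and receive the same capsid, so differences from them at matched times are not explained by diet or vector exposure.

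Provided the changes are relative to those controls, I would conclude that restoring hepatocyte CYB5R3 lowers plasma cholesterol and increases faecal cholesterol excretion in the knockouts, with the wild types showing how complete the rescue is. That supports reduced liver CYB5R3 as a contributor to the phenotype, though it does not by itself establish the excretion route. Measuring vector-derived RNA in intestine, fat and muscle would be an easy way to reassure your colleague, but the liver interpretation is sound as it stands.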